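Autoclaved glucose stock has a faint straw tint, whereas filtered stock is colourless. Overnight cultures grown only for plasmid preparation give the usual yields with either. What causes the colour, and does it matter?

The tint is mild caramelisation. Heat degrades a little glucose into compounds such as hydroxymethylfurfural and traces of coloured polymers. It doesn't matter for plasmid preps, as your yields show, so carry on using it.

Use filtered stock for quantitative growth or metabolic work, where breakdown products could interfere. When autoclaving, make 20% glucose in water alone, give it 15 minutes at 121 °C and remove it promptly, since phosphate, amino acids and prolonged heat all increase browning. Replace any batch that turns properly brown.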